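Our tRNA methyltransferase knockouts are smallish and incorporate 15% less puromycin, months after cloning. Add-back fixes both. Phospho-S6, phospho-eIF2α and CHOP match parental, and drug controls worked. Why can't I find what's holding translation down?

You may be missing a mild, chronic integrated stress response. Adaptation can leave phospho-eIF2α and CHOP looking normal, and drug controls only show that large responses are detectable. Undermodified tRNAs could also slow elongation directly. The rescue supports a real phenotype.

1. Check size first by normalising OPP to a total protein stain by flow. If your 15% is per cell, it may disappear, whereas equally loaded blots already account for this.
2. See whether ISRIB (start at 500 nM, 24 hours) raises incorporation more in knockouts than in parental cells. Recovery may take a week.
3. Measure an ATF4 uORF reporter against constitutive GFP by flow. An increase reversed by ISRIB and add-back supports activation, provided it isn't just falling GFP.
4. Test elongation by harringtonine run-off, and substrate tRNA abundance by northern blot. If run-off is slower, use ribosome profiling to find the codons.
5. Measure rRNA per cell, since fewer ribosomes would also lower output.

If these are uninformative, deplete the enzyme acutely and follow the first few days, adding phospho-4E-BP1. That can reveal an early response your clones have since lost.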